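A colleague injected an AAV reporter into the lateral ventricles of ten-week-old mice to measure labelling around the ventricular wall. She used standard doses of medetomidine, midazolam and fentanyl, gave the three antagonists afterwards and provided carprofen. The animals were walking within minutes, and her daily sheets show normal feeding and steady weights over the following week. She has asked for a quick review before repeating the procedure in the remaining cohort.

Rejecting this anaesthetic because of its danger to newborns would be a mistake. Deaths 12-24 hours after apparently successful reversal are a concern in pups treated before about 48 hours of age, which is why neonatal injections under these drugs wait until 48-72 hours. Her mice were ten weeks old, an age at which the combination is routine, and her records support an ordinary recovery. She should continue with the same approved doses, warming, pain relief and daily observations, then assess labelling in sections as planned.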